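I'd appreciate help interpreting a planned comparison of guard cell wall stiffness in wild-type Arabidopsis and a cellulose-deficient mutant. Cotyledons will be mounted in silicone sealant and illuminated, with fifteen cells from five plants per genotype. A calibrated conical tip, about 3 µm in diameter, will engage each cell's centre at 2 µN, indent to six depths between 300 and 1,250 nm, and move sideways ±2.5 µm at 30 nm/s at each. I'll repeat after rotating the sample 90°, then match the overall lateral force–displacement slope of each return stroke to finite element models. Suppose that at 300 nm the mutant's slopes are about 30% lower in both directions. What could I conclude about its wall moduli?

Lateral force reports wall stiffness only while the tip grips the surface and carries the wall with it. Once that force exceeds what friction can sustain, the tip slides, and the force depends mainly on friction, normal load and surface shape.

At 300 nm depth, a tip of 1.5 µm radius has a contact radius of roughly 0.7 µm. With ordinary friction coefficients, and lateral stiffness comparable to or greater than normal stiffness, it should grip for roughly tens to a few hundred nanometres. Your return stroke spans up to 5 µm, so even allowing for the preload, most of it will be sliding. Expect a short, steep segment after reversal followed by a long, flatter one, with the overall slope heavily influenced by the sliding force.

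You therefore could not conclude that the mutant's moduli are 30% lower, or that both directions have softened equally. A softer wall could lower the slope by supporting less load at that depth, but so could lower turgor or a more slippery cuticle. A model assuming a gripping tip would misassign all of these to the moduli.

Instead, inspect the full force loops and fit only the initial linear segment after each reversal, or use oscillations small enough to give a closed, linear loop. Combine those slopes with the normal force data, cell geometry and an estimate of turgor for each genotype to obtain moduli you can compare.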